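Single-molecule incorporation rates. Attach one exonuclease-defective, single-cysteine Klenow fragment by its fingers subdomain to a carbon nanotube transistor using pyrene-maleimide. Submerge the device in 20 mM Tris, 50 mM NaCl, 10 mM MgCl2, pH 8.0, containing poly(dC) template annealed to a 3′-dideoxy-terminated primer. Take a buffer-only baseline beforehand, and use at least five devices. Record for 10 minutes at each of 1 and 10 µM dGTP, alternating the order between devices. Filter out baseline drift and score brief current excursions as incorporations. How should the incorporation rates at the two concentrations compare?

Let's follow the enzyme through a recording. In buffer alone, it flexes on its tether. Could those motions pass for incorporations? Some might cross our threshold, but they would have to rival the nucleotide-dependent events in size and frequency to matter, and the baseline gives us a rough measure of that. A recording with DNA but no dGTP would measure it better.

Now the enzyme binds the primer-template, and dGTP arrives and pairs with the templating C. The fingers close, ready for the primer's 3′ hydroxyl to attack the α-phosphate. But our primer ends in a dideoxy nucleotide, so there is no hydroxyl. The enzyme waits, reopens and releases dGTP intact. Can it remove the block over ten minutes? Its exonuclease is disabled, and we supply no pyrophosphate to reverse the last addition, so any rescue should be negligible. Exchanging DNA only brings another blocked primer.

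Our sensor sits on the fingers, so it can still report these unproductive closures. At 10 µM we may see more of them, or more time spent closed, than at 1 µM. That could look convincingly like concentration-dependent synthesis, and neither the baseline nor alternating the order would expose it.

The incorporation rate should therefore be zero at both concentrations, and any dGTP-dependent excursions reflect binding and conformational changes. To measure incorporation, we need a primer with a 3′ hydroxyl, with extension confirmed on a gel. We can keep the dideoxy primer as the control that shows how many excursions occur without chemistry.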